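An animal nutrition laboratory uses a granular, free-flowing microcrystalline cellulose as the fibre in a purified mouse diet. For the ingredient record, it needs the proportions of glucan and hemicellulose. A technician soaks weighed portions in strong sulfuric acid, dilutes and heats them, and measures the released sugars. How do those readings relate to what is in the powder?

Let G and H be the glucan and hemicellulose mass fractions. If hemicellulose hydrolyses fully but only a fraction f of glucan does, recovery is fG + H. Hemicellulose's apparent share, H/(fG + H), therefore grows as f falls.

A one-hour swell can leave f low in coarse agglomerates, and crystallinity gives little warning. To raise f, ball-mill, then swell in 72% acid for four hours at room temperature. This duration is provisional, so verify that glucose rises while xylose and mannose hold. Report 1 − recovery, which may remain several percent.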